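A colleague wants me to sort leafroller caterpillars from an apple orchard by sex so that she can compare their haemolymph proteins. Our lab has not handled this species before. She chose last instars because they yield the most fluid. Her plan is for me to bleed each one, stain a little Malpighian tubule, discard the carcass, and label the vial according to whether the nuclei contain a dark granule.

A female moth's W chromatin granule can be conspicuous at one age and invisible at another. *Lobesia botrana* is my warning: its females go from a clear granule at the third instar, to little or nothing in the huge fifth-instar nuclei, to scattered bits as adults. Codling moth, in the same family, keeps a big one. Those accounts are descriptive and cover one population each, so I cannot predict our leafroller. I might put female haemolymph in the male group with nothing wrong on the slide.

The carcass is therefore what I must examine. After bleeding each larva, I will find its testes or ovaries and label the vial from those.

I will also give the tubules a brief Carnoy fixation, stain them in 1.5% lactic acetic orcein, and read many nuclei blind. Only if confirmed females reliably show granules will a blank count as male. Until then, a blank with unclear gonads stays undetermined. If females prove unreliable, I can try third instars for future work, provided this species has a W at all.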